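Dear student,

When did you last examine something that a rule told you to throw away?

People closing gaps in genome assemblies may demand that fragments overlap right to their ends. Yet a fragment representing a repeat is built from several locations, and its tip may match only one. At the others, a true bridge is refused.

People extracting DNA from phenolic-rich roots may discard samples with poor absorbance ratios. Yet soil-kit extracts with dreadful ratios can amplify fungal targets, because what absorbs ultraviolet light needn't inhibit polymerase. Both groups have described an ideal specimen and then made the description compulsory, losing others that would serve.

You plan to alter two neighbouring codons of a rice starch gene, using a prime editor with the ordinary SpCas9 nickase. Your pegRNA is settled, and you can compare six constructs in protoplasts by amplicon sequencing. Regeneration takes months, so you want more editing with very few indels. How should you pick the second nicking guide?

Your ideal specimen is a target with an NGG PAM, your equivalent of the flawless overlap or ratio. The guides you most want, called PE3b, recognise the edited sequence and so mostly avoid simultaneous nicks. They must overlap the edit, however, and that short stretch often offers no NGG. You might conclude that none exists and accept extra indels.

SpCas9 also recognises NAG, weakly but sometimes well enough for a useful second nick. The evidence is slender and mammalian, so in rice this is only a suspicion. Unlike an overlap, it can't be judged on screen. It needs a trial, as the root extract does.

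Scan the edited sequence, on the strand opposite the pegRNA protospacer, for both NGG and NAG. Give PE3b candidates your first slots, favouring newly created PAMs or edits within about ten bases of the PAM. Fill the rest with ordinary NGG guides nicking 40–100 bases away. Sequence replicates beside untreated and pegRNA-only protoplasts, and regenerate with a nicking guide only if it improves editing within your indel limit.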